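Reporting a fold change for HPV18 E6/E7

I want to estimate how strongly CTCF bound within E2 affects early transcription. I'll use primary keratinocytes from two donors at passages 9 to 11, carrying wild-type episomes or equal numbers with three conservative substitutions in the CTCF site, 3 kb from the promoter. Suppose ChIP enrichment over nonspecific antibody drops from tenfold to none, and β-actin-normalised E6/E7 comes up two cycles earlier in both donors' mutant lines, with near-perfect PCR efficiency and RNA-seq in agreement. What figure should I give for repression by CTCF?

Report about fourfold repression, meaning that E6/E7 transcript levels with the CTCF site intact are roughly 25% of those in the mutant, a reduction of about 75%.

At near-perfect efficiency, two cycles correspond to 2², or fourfold. Equal episome numbers exclude a difference in template dose, and the RNA-seq agreement argues against a primer or β-actin artefact. The fall in ChIP enrichment from tenfold to background means that you are comparing bound with effectively unbound genomes.

Could the substitutions be acting through another factor? They would have to create or destroy a second site within those few bases, and that site would have to exert a severalfold effect on a promoter 3 kb away. Nothing here points to such a coincidence. The changes are conservative, leave the promoter and enhancer sequences untouched, and remove a protein well suited to acting at that distance, so loss of CTCF is the reasonable explanation. Give the two donors' values alongside the figure, as an approximately fourfold rise in E6/E7 on loss of CTCF binding.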